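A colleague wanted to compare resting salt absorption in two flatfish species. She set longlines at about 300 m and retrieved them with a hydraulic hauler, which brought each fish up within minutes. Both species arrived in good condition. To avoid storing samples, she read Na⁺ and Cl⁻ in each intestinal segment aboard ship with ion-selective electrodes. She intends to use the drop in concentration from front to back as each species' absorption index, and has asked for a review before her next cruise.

Base the species comparison on fish that have recovered at bottom temperature. Hauling probably pushes seawater into the gut, even in fish without a swim bladder. Seawater raises anterior Na⁺, Cl⁻ and osmolality while diluting Mg²⁺, so her index could mostly reflect how much entered each species on the way up. On the next cruise she should proceed as follows.

1. Move most fish directly into aerated seawater at bottom temperature, and sample some of each species on deck for comparison.
2. Hold the rest quietly, staggering sampling from about nine days to seven weeks. The minimum recovery time is unknown, so confirm that values level off.
3. Stop feeding and handling at least four days before sampling. Record gut contents in both groups, since their feeding differs too.
4. Draw blood, euthanise, and collect each segment separately. Remove solids and process all samples identically, adding Mg²⁺ and osmolality to the measurements.
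5. Within each species, test group, segment and their interaction, with fish as a random effect. Then compare species using the recovered animals.

Each fish's gut osmolality should nearly match its plasma at rest. An anterior excess of around 100 mOsm/kg, with high Na⁺ and low Mg²⁺, suggests intrusion. She can roughly estimate the seawater fraction from anterior Na⁺ as (deck − recovered)/(seawater − recovered). Close agreement among fish hauled alike does not rule it out.

Recovery also changes pressure, so a real depth effect remains possible. To examine stress, she can chase some recovered fish through progressively warmer water for the duration of a haul. This omits dragging and its effect on gut fluid is untested, so she should sample that alongside plasma if numbers allow.

If either species fails to survive, she should report its readings as post-capture values without inferring resting absorption.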